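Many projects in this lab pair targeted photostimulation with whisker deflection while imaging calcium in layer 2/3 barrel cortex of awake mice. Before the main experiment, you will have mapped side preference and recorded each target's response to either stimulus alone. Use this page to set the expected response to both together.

1. Group targets by whisker tuning, because a single rule for all cells hides who is suppressed.
2. For well-driven, contralateral-preferring cells, add the two responses and deduct nothing. They reach roughly that total despite the inhibition that touch recruits.
3. For untuned and ipsilateral-preferring cells, take about 0.1 ΔF/F off the total, because they carry the net loss.
4. Confirm both expectations in an interleaved pilot by subtracting each group's combined response from its total. The evidence is sparse, and your settings may change the amount.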